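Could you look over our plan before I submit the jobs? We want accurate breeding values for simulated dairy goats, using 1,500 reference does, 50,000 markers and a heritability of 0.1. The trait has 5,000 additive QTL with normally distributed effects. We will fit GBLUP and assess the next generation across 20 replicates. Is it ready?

With many predictors and few records, I first ask whether the signal is concentrated enough for a selective method to outdo one that weights predictors evenly. That can happen at your reference size and heritability: with about 50 additive QTL, tuned random forests can beat GBLUP, probably because trees focus on a handful of large loci.

That advantage needs a sparse trait, and yours has 5,000 QTL. Its variance is scattered over the genome, leaving no dominant few for trees to find. Forests lose accuracy under those conditions, while GBLUP keeps its own and is the appropriate choice.

Submit the jobs as planned. Fit GBLUP in each replicate, correlate the offspring's predictions with their true breeding values, and report the average accuracy with its standard error.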